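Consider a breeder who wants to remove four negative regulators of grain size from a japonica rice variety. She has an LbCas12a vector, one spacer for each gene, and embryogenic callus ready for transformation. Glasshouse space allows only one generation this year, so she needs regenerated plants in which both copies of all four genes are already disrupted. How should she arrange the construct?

Give the guides their own strong Pol II promoter, such as maize ubiquitin, separate from the nuclease's. Behind it, join four units in tandem, each consisting of a hammerhead ribozyme, one crRNA and an HDV ribozyme. Together, these features can make biallelic editing nearly complete, but neither suffices alone. Although Cas12a processes arrays itself, a compact array with only terminal ribozymes usually leaves most plants incomplete, even with its own strong promoter. Results vary between laboratories, so check what fraction of your plants are biallelic at every site.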